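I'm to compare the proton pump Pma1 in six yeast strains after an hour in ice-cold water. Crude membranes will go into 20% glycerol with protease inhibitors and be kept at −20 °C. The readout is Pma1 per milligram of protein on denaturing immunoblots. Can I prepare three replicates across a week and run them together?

Stored samples will be standing in for fresh ones, which gives me pause, since freezing can destroy a function and leave the material behind. Starvation cuts Pma1 activity by about 80% and frozen storage by about half, even in glycerol. Together they can leave only oligomycin-sensitive background in a vanadate assay. For activity, I'd need fresh membranes and a background subtraction.

But that loss matters only if the measurement needs a working enzyme. Mine unfolds the protein in SDS and detects the polypeptide, whether or not it could still hydrolyse ATP.

The convenient schedule stands. I'll prepare all six strains on each of three days, freeze them as planned, and thaw them together. I'll load equal protein, put one complete replicate on each blot, and report Pma1 abundance.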